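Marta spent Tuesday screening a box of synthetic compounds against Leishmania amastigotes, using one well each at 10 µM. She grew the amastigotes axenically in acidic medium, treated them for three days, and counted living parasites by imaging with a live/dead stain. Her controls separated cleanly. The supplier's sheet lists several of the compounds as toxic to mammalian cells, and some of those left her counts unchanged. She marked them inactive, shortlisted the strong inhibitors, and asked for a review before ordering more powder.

Marta's calls can stand. An unchanged count can mislead when parasites sit inside host cells and must be cleared before they drop out of the tally, as with hypnozoites in hepatocytes. A dose that injures the host can then conceal activity, and it should be retested lower. Her cultures are axenic, however, and her stain reports viability directly, so there is no host clearance to interrupt. She should keep those compounds marked inactive at 10 µM, confirm the shortlist with ordinary dilution curves, and measure its selectivity against mammalian cells.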